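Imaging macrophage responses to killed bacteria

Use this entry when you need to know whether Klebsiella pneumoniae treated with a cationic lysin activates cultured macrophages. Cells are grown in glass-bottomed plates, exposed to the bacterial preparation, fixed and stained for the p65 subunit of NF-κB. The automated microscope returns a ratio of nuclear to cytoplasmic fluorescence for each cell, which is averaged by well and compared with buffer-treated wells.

Stimulate the macrophages with unfiltered material that grows nothing on agar, and use filtrate only as a companion sample. Although filtering gives sterile liquid and cleaner images, it can take away all detectable activity. Capture of lysin-bound clumps is the suspected cause. This rests on sparse evidence from a different readout, so check each new enzyme.

1. Establish a treatment that kills all the washed bacteria in endotoxin-free buffer. Complete killing is what makes a filter unnecessary.
2. Set aside unspun lysate before collecting supernatant, because clumps may also pellet. Log the spin settings, taking 6,000 × g for five minutes as an untested default.
3. Put one aliquot of supernatant through a 0.22 µm membrane. Drawing it from the same tube isolates the membrane's effect.
4. Spread 100 µL per fraction on agar, neutralizing the lysin so that continued killing cannot hide survivors. Accept only batches with no growth at 37°C overnight or longer, which detects down to about 10 CFU/mL. Otherwise, intensify the treatment.
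5. Resuspend before dosing, since particles settle. Add 20 µL per 180 µL of medium containing suitable antibiotics, using three wells for each of several dilutions. Choose the fixation time from a time course, because p65 often moves within an hour.
6. Run buffer, enzyme-only, untreated culture filtrate and known agonist wells, and assess viability. These reveal background, responsiveness and toxicity, but none shows that lysate is safe to filter.
7. Divide each well's ratio by the buffer ratio. With U as the unfiltered value and F as the filtered value, estimate the loss as (U − F) / (U − 1), provided U clearly exceeds 1 and the response is linear. Evaluate unspun against spun material too.
8. Report the least handled fraction if processing lowers the response. If persistent survivors make filtering unavoidable, state that total activity may be higher than you measured.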